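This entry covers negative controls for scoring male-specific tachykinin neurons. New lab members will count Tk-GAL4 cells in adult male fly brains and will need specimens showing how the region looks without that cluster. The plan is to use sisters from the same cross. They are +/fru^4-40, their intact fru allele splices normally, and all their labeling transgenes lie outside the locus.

1. Confirm from the cross that the sisters carry no fru^M. Without it they make no FruM and lack these cells, just as wild-type females do.
2. Keep the existing stock. The second allele matters in fru^M females, where the deficiency gives the full labeled set and a wild-type allele, for unknown reasons, does not. These sisters are outside that case.
3. Match labeling tools between the sexes so the images are comparable. The fru^FLP knock-in, hypomorphic on limited evidence, is not involved.
4. Use the sisters as negative controls, as planned.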